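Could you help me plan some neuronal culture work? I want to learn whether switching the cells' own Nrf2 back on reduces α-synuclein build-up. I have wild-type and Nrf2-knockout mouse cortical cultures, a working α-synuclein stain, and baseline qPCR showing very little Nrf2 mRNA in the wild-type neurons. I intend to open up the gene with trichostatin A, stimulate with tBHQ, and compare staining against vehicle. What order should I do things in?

The staining you measure will reflect both what Nrf2 does and what your drug does independently of it. Neurons tolerate oxidants poorly, and tBHQ stresses them from around 10 µM. This may explain why it can induce Nrf2 targets after de-repression yet leave α-synuclein unchanged. I would therefore work in this order.

1. Run vehicle, tBHQ (1, 10, 50 µM) and CDDO-TFEA (5, 50, 250 nM) for 8 hours on astrocytes and, separately, pure neurons.
2. Line up doses that give equal astrocyte Srxn1 induction, and reject any that induce neuronal Jun or kill neurons by 24–48 hours. Everything else depends on this choice. Expect 250 nM CDDO-TFEA to activate strongly and pass, but check.
3. Give 1 µM trichostatin A for 8 hours, then your selected activator for 24 hours. Confirm increases in Nrf2, Hmox1 and Nqo1 transcripts.
4. Stain for α-synuclein, which should drop only in wild-type neurons receiving both drugs, and confirm this in fibril-seeded cultures.

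Your conclusion will concern short-term protein burden, since staining does not measure degradation rate.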